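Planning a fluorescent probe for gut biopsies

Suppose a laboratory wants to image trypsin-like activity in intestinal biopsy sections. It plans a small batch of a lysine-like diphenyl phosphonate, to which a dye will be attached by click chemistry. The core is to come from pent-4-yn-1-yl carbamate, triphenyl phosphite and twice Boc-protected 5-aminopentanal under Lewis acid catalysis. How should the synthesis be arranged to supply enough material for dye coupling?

The yield of the core depends heavily on how its side-chain amine is masked. Twice Boc-protected 5-aminopentanal condenses in 5% yield at best, leaving little to label. The core should therefore be built from 5-azidopentanal, which gives about 60–70%.

The aldehyde is obtained by treating 5-bromopentan-1-ol with sodium azide in water (80 °C, 18 hours), followed by Dess-Martin oxidation in dichloromethane (0 °C to room temperature, 4 hours). Between these steps, the alcohol is extracted into ether and washed free of inorganic azide, which must not meet dichloromethane, acid or copper. Small organic azides can explode and are handled in small quantities, behind a shield, without distillation.

Condensation uses catalytic copper(II) triflate in dichloromethane (room temperature, 16 hours). The amine is then released with polymer-supported triphenylphosphine in THF (room temperature, 72 hours), with water to hydrolyse the iminophosphorane, and the resin is filtered off. A pilot reduction should confirm retention of the alkyne and both esters.

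A remaining side-chain azide could compete in the click reaction, so complete the reduction first and attach the dye last.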